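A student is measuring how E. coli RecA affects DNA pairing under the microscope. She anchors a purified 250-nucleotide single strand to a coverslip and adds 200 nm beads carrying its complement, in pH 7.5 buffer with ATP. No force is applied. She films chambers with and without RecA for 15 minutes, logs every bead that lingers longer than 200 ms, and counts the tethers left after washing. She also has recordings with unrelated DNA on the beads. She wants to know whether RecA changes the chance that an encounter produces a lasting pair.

**1. Most people would first divide lasting tethers by encounters and compare the conditions. Is that right here?**

Yes. She should calculate that fraction for each chamber, then compare conditions using the variation among independent chambers. The unrelated DNA shows how much capture is nonspecific. The fraction describes success per encounter and does not measure the share of surface molecules paired.

**2. When would a similar experiment need a redesigned target?**

It would if the filament had to invade a short, anchored, fully duplex target without applied force. Such targets rarely exchange at pH 7.5, and exposing 35–40 complementary nucleotides at both ends of the anchored strand helps. Her surface DNA is single-stranded throughout. With no duplex to invade and no strand to displace, she can keep it as it is.

**3. Would frequent tethering without RecA mean that the experiment had failed?**

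No. Complementary single strands anneal unaided, so this is her baseline. She should report how RecA changes it and describe the result as an effect on annealing.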